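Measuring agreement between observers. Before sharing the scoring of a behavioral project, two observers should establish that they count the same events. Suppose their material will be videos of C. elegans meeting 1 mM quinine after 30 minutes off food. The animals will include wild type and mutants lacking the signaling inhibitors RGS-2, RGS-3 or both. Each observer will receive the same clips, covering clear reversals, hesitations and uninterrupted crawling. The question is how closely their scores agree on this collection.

Time off food matters when these strains are compared to learn how the genes affect quinine sensitivity. The single mutants respond poorly to a strong dose at 10 minutes, then respond normally to it and excessively to a dilute dose by 30. The double mutant takes about 45 to 60 minutes. That biological question calls for 1 and 10 mM at 10, 30, 45 and 60 minutes, alongside wild type.

Here, however, both observers see the same clips. Whatever state a worm was in, its recorded movement is identical for each viewer, so disagreement must come from the scoring. An ordinary paired comparison is appropriate.

Hide the genotypes and shuffle the clips. Have each observer independently mark whether the worm reverses within four seconds of contact. Tabulate the clips that both call positive, both call negative, and each alone calls positive. Divide the number of matching calls by the total to obtain the agreement, and inspect the mismatches for a consistently stricter observer. Use the 30-minute recordings as planned.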